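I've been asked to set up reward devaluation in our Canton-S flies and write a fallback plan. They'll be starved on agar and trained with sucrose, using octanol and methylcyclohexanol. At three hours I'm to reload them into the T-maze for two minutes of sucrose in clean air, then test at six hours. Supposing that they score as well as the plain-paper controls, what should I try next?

My instinct would be to give more sugar or give it at another time. But every such variation keeps one thing that was chosen purely for convenience, namely the place where the reward reappears. Animals take in their surroundings along with their food, and an experience that revises a memory in one location may do nothing in another. Adjusting the dose would never reveal that.

For me the unexamined constant is the maze, and sucrose there is known to leave learned approach intact. I could spend weeks on durations and delays, then wrongly report that our stock has an unusually stubborn memory. In housing vials, where the treatment works, two minutes does about as well as ten, so duration is a poor first suspect.

Could I just make the maze feel different from training by adding a third odor? No. A novel odor protects the memory even in vials. Besides, flies trained in vials still lose performance there, so contrast with training isn't the explanation. The real one is unknown, which means I should copy the working container closely.

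So my next attempt, and preferably my first, will use 25 ml housing-type vials with 3 ml of 1% agar, lined with dried-sucrose or plain paper. I'll give five minutes at three hours, add no odor, return everyone to sugar-free agar, and test at six.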